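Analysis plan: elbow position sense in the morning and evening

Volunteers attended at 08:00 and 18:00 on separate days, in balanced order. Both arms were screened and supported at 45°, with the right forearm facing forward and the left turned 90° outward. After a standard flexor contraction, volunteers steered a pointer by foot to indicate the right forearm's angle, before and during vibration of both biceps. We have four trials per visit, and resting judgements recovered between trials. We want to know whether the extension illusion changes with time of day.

We will calculate each trial's illusion as the resting judgement minus the vibrated judgement, in degrees above horizontal, and use it without adjustment. Positive values mean that the right elbow felt more extended.

Vibration of the opposite arm is a concern when the forearms lie parallel in front of the body. In that arrangement it takes about 2–3°, or roughly a fifth, off the illusion, even though the person points to only one arm. The brain probably compares spindle signals from aligned limbs. Our volunteers had the left forearm turned 90° outward at the same elevation, where this influence largely disappears, and that posture was the same at both visits. No correction or additional condition is therefore needed.

We will average the four trials from each visit and subtract each volunteer's morning mean from their evening mean. After plotting these differences to check for outliers and marked skew, we will run a two-sided paired t-test. The report will give both visit means and the mean difference with its 95% confidence interval.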